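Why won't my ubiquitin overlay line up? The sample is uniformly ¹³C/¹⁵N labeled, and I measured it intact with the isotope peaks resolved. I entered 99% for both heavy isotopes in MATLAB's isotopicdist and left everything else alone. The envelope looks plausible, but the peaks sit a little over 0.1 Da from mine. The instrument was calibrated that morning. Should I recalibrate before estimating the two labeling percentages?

Shifting your spectrum onto that overlay would probably spoil good data. Near full enrichment, isotopicdist with only its abundances edited can misplace protein peaks by upwards of 15 ppm, enough to explain your gap. Evidence for that figure is limited, so check it yourself. Add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass, and see whether a 100% simulation agrees well within 1 ppm. Then regenerate the patterns with emass, a direct centroid calculator, and fit both percentages using 1 ppm matching. Wider tolerances let carbon and nitrogen compensate for each other.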